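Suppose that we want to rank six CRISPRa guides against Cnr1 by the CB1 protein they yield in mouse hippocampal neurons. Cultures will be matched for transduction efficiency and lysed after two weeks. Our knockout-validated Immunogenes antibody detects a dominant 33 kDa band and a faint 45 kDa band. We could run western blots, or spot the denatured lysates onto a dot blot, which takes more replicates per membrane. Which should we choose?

Unequal delivery is the obvious worry when ranking guides, but these cultures will be matched for it. The larger issue is that one method collects everything the detector recognises into a single reading. Whenever much of a signal is unresponsive, it mutes the proportional change in the remainder.

Calcium imaging in inner-ear hair cells has this difficulty. The top of the cell stays bright when sensory transduction stops, probably because organelles trap the dye, and including that region masks the fall elsewhere.

A dot would likewise superimpose the abundant 33 kDa material on the scarce 45 kDa material. If only the latter responds, and it supplies a tenth of the control signal, guides that double and quadruple it would read 1.1 and 1.3. Both might be rejected as weak.

Choose the western. After Cnr1 activation, this antibody's upper band can increase two- to fivefold with almost no change in the lower one, despite the knockout validation. Not every laboratory finds this, so check it in a pilot with confirmed mRNA induction. Establish linear exposures for both bands, then rank guides by the loading-normalised 45 kDa signal relative to controls. Report the 33 kDa values alongside, and confirm the winner with a second antibody.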